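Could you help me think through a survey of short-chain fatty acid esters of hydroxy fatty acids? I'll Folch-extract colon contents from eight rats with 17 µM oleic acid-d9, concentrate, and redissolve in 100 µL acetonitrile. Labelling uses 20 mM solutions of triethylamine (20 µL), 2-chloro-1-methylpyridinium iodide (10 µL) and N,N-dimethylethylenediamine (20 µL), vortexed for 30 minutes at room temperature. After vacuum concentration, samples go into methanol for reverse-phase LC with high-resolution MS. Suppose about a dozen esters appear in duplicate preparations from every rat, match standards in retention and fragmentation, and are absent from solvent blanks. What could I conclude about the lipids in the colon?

The step to consider is labelling, because the pyridinium reagent can couple acids to alcohols, and solvent blanks lack the precursors to reveal that. Could it build these esters from free acids?

That would require activated short-chain acids to react with a dilute secondary hydroxyl before meeting the amine. You have 0.4 µmol of diamine against 0.2 µmol of activator, roughly 2.7 and 1.3 mM, and its primary amine is a far better nucleophile. Much of the free short-chain acid will also have been lost to the aqueous Folch phase or during concentration. Thirty minutes at room temperature should therefore give overwhelmingly amides. Extraction itself supplies neither an activator nor a strong acid catalyst, so esterification there should be negligible.

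With matching retention and fragmentation, clean blanks and agreement between duplicates, you could reasonably conclude that about a dozen short-chain fatty acid esters of hydroxy fatty acids are present in the colon contents of all eight rats.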